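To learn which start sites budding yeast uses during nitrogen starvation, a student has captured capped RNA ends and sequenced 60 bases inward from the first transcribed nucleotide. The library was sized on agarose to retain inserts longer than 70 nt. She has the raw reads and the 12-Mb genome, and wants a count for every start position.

Check for 3′ adapter and trim it before mapping, then count each insert length separately. Both rules follow from how a read is made.

The sequencer performs 60 cycles wherever the insert ends. A 25-nt insert therefore gives 25 yeast bases and 35 foreign ones, which cannot align end-to-end. Agarose sizing only enriches for long molecules, and read-through can still affect roughly half the reads. Because short inserts may arise at different loci from long ones, losing them biases the counts, while merging them hides the difference.

The start coordinate depends only on the read's beginning. Hence 3′ trimming preserves it, as does shortening a still-unmapped read stepwise until its prefix matches exactly. Only adapter after that prefix demonstrates a short insert.

Each of 24 million positions across both strands matches k bases with probability near 1/4^k. That gives about 1.4 spurious hits at 12 nt and 0.006 at 16 nt, so begin with a 16-nt limit and test it on shuffled reads. Within each length class, sum 5′ bases by strand, sharing tied reads equally among their locations.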